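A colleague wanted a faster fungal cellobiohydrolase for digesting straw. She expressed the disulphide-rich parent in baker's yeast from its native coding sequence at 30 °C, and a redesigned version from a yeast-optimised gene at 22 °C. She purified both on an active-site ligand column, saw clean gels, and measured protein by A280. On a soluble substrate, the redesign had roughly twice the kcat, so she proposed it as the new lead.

On review, the improvement is unproven. Synonymous codons and growth temperature may by themselves alter a difficult enzyme's apparent kcat by more than this, and ligand binding does not certify full activity. She should encode both proteins in one gene background, express them at whichever temperature gives the parent higher specific activity, and compare independent batches, titrating active sites if possible. The redesign earns its place if its advantage exceeds batch scatter. Support for this concern comes from a single protease, but making her parent by both original routes would test it here.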